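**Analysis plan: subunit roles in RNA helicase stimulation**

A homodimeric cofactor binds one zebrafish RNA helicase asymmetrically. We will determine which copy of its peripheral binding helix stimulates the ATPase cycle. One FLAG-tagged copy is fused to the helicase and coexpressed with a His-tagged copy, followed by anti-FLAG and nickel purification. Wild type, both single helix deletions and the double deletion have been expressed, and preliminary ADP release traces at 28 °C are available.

Purification through two tags certifies a complex's composition only at the moment of capture. Because helicase contacts may stabilize the assembly, deleting the fused copy's helix could liberate the other copy despite an untouched dimer interface. The resulting wild-type homodimers could stimulate the helicase in trans and conceal a defect. Integrity under assay conditions will therefore determine which rates we interpret.

**Preparation.** Early and late nickel fractions will be compared on gels. Homodimers bearing two His tags elute later, so late enrichment of that chain will be recorded as possible reassortment. Only early, stoichiometric fractions will be pooled, gel-filtered cold and assayed without delay.

**Primary eligibility criterion.** Each of the four constructs will undergo size exclusion with multiangle light scattering in assay buffer at 28 °C. It must remain a single species of its calculated mass. Free cofactor dimer or assemblies near twice that mass will count as failure. Neither elution volume nor wild-type stability will substitute for this measurement.

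**Kinetics.** We will measure nucleotide binding, release and turnover alongside helicase alone and unfused mixtures. Retained helix-dependent activity will be calculated from rates as (single deletion − double deletion)/(wild type − double deletion). We will flag conflicting assays and mutants that resemble the unfused wild-type mixture more than the fused wild type.

**Interpretation.** Near-normal activity in an eligible single mutant will show that its remaining helix suffices. The two single mutants will be compared directly only if both stay intact without subunit exchange. Failed constructs will be reported as mixtures and will support no assignment, since high activity could reflect rescue and low activity could reflect disassembly.

**Follow-up.** Detecting dissociation would not demonstrate rescue, and no general correction factor exists. If a construct fails, we will titrate free wild-type cofactor into the double deletion to see whether relevant concentrations restore activity.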